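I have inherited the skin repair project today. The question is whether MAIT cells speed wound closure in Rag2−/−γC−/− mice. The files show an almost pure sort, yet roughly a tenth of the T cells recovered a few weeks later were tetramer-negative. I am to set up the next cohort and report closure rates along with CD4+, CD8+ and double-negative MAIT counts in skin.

Such profiles develop when rare conventional T cells proliferate in empty hosts. I will give anti-CD4 and anti-CD8, 0.1 mg each intraperitoneally, on days 2 and 5 only, and wound after day 14. My instinct says this leaves only double negatives, but bearing a target need not mean lasting loss. Lung grafts lose their contaminants yet keep roughly their MAIT frequency and subset split. Skin needs validation, so I will first compare purity, counts and all three subsets with untreated recipients, and measure closure in antibody-only hosts.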